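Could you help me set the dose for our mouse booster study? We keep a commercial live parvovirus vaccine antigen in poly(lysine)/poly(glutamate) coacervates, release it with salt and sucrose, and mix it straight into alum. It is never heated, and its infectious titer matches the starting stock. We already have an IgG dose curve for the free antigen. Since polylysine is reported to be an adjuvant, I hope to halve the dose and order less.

Don't halve it. Expect less IgG than your free-antigen curve predicts, despite full infectivity. The carried-over polypeptides are more likely to interfere than to help, possibly by covering epitopes or competing for alum. The evidence is narrow and supplies no correction factor, so run a pilot before ordering. Give unheated released and free antigen at equal capsid and alum doses, and titrate IgG against native antigen. Divide the released group's geometric mean titer by the free group's. Treat immunogenicity as preserved only if that ratio's lower confidence bound clears a margin chosen beforehand.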